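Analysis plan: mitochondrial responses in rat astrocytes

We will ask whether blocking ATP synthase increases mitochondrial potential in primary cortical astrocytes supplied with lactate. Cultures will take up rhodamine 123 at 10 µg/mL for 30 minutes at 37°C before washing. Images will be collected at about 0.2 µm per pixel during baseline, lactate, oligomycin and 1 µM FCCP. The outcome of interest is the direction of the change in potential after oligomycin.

The natural first choice is to average each astrocyte and call any decline hyperpolarization. We will not rely on this, because most of that light is mitochondrial, and oligomycin can dim it without a change in potential. This is established in insulinoma lines, so we must check whether it happens in astrocytes.

Our primary measure will be nuclear fluorescence, which follows cytosolic dye. Each movie will be spatially high-pass filtered to retain mitochondria and then maximum-projected over time. Regions will be placed in nuclear areas that stay empty in that projection. Their intensities will come from unfiltered images, with background subtracted, and will be expressed relative to baseline. FCCP must raise them.

Nuclear, filtered mitochondrial and whole-cell traces will be reported together. Only a nuclear decline will count as hyperpolarization. A decline confined to the other two will be treated as probable artifact, however consistently it recurs.

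Amplitudes will be considered semiquantitative, and conclusions will be checked with calibrated, nonquenching TMRM. An unchanged signal will not be taken to mean that ATP synthesis is absent.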